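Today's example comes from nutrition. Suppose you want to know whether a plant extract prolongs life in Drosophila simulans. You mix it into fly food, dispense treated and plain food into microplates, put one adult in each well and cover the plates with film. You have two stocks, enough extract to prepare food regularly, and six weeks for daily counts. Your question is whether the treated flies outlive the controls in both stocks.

Most of you would replace those plates weekly, and perhaps choose roomier wells to keep the food from drying. But consider where the water goes. Under film, it condenses on the walls and merges into drops, which appear to cause accidental deaths. One stock may tolerate this while another dies long before your extract could affect its ageing. Roomier wells offer no rescue, and older flies may fare worse in them.

So give every group a fresh 96-well plate every two to three days. That is the decision that counts most. Use about 170 µL of food per well, let it cool and dry at the surface before sealing, and aspirate the flies through a cross cut in the film.

This advice rests on limited evidence from male flies, and the role of water is unproven, so test it in your own species. Before adopting a longer interval, run both schedules beside ordinary vials for all six weeks, with each stock, sex and diet. Distrust any stock difference that fades with fresher plates.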